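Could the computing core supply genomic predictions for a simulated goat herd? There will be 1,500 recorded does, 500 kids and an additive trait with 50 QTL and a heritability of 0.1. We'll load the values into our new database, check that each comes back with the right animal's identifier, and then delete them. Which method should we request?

Computing time needn't concern you, as 2,000 animals make a small job.

Your trait does have the kind of concentrated signal that a selective learner can use better than one treating all inputs alike. With about 50 additive QTL, a tuned random forest can beat GBLUP, probably by homing in on the largest loci, and few records and low heritability favour it. It might well rank these kids better.

However, that matters only when something depends on the predictions being accurate. You are checking storage and retrieval, and a poor prediction tests those just as well as a good one.

Request ordinary GBLUP. We'll run it once with the simulated heritability and send one value per animal, with its identifier, for you to match against the database export.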